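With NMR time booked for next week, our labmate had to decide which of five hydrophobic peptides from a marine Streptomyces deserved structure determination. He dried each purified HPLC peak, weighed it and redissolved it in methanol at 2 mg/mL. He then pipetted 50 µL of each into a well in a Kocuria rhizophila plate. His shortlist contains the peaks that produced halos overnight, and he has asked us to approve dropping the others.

Retest every rejected peak at 0.05, 0.5, 5, 50 and 100 µg, keeping the volume at 50 µL, before dropping any. He tested only 100 µg, and a hydrophobic peptide's halo can disappear at ten times its best dose instead of leveling off. Wherever a halo appears, locate both limits of activity with twofold steps, and rerun the undiluted stock beside its active dilution. Any peak that inhibits belongs on the shortlist. How often halos vanish this way is unknown, as evidence is scant, so let the dilutions decide.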